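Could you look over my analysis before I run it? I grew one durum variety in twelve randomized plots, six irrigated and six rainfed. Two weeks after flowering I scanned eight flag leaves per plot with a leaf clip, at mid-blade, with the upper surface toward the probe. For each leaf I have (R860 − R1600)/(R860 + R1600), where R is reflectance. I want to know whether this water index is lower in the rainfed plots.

Your comparison can go ahead. This index causes trouble when leaf faces are mixed. A flag leaf's underside reflects more near-infrared and less at 1600 nm, probably because of structure or composition, so it looks wetter even though the strong water bands favor the top. Mixed scans would call for a face test or model-fitted water thickness.

You scanned the upper surface throughout, so switching faces cannot explain any difference. Average the eight leaves in each plot, compare the two sets of six means with a t-test, and report the difference with its confidence interval.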